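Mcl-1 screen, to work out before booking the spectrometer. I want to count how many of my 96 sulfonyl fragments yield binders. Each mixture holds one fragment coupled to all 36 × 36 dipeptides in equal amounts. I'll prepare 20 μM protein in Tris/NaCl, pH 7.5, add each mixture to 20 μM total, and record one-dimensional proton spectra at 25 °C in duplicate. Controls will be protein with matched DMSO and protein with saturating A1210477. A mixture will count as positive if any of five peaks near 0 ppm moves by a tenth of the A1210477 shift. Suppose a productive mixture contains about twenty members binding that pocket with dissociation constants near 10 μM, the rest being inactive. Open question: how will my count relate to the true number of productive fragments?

I'll start with how much binder is actually in the tube. Each mixture has 36 × 36 = 1,296 members, so at 20 μM total each is present at about 15 nM. Twenty active members together supply about 0.31 μM, against 20 μM protein.

With protein in such excess and a dissociation constant of 10 μM, about two-thirds of those molecules bind. That gives roughly 0.2 μM complex, or 1% occupancy. In fast exchange, the peak movement is occupancy times the fully bound shift, so I'd expect about a hundredth of the A1210477 shift if the bound shifts are comparable. My threshold is ten times higher. Even infinitely tight binding would fill only 1.5% of the protein.

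Could unusually large bound shifts rescue it? An aromatic ring near a methyl group can have a strong effect, but the binders would need to average ten times the control's shift, which is implausible. Lowering the protein concentration won't do it either, because occupancy then tops out near 3%. Meanwhile, saturating A1210477 will work perfectly and tell me nothing about this shortage of ligand.

So my count will be essentially zero, however many fragments are productive, and any positive would more likely reflect an artefact or a mixture far richer in binders than I've assumed. Reaching 10% occupancy takes 2 μM complex plus about 1.1 μM free binder, which means roughly 200 μM total mixture just to touch the threshold. Before booking the full screen, I'd pilot about 0.5–1 mM total, giving roughly 23–42% occupancy, while checking solubility, pH, matched DMSO and ligand signals near 0 ppm. I'd validate it by spiking an inactive mixture with a known 10 μM binder at the expected combined active concentration. If those loadings misbehave, I'd need smaller pools enriched in binders or a more sensitive method, such as affinity-selection mass spectrometry.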